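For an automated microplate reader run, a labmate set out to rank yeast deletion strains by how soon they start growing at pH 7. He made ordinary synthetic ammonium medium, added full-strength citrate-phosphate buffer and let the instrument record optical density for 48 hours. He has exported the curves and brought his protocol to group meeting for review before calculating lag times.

Lag times depend on the buffer as well as the strain: at pH 7, even about 35 mM citrate-phosphate delays growth substantially. His ranking could therefore reflect buffer tolerance. Merely diluting it lets ammonium acidify the wells, while substituting urea entirely raises pH and can slow growth markedly. He should rerun in filter-sterilized medium with 2.5 g/L ammonium sulfate plus 2.5 g/L urea. Their drifts largely offset each other, so 16.5 mM Na₂HPO₄ with 1.8 mM citric acid is enough. Evidence on drift comes from flasks, so he should check pH in spare wells.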